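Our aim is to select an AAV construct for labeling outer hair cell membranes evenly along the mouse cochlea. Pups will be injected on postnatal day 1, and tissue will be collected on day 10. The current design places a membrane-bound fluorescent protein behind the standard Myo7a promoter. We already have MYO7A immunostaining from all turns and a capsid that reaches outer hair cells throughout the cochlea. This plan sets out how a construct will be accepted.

We will replace the Myo7a promoter, testing Myo15 and Pou4f3 regulatory elements as candidates. The standard fragment reflects only the canonical transcript, which is abundant in inner hair cells but dwindles in outer hair cells from weak at the apex to essentially nothing at the base. Immunostaining hides this by pooling isoforms, one of which apparently starts elsewhere in the gene. Viral versions of the promoter give inconsistent outer hair cell expression, so good delivery is not enough.

Neither candidate is assured of working, and each will be judged on its own reporter signal.

1. We will check its source gene for alternative starts and identify the transcript to which the fragment belongs.
2. On day 10, we will image apical, middle and basal turns without changing acquisition settings.
3. We will tabulate the labeled fraction separately for inner and outer hair cells.
4. We will divide each cell's fluorescence by its MYO6 staining.

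Acceptance requires comparable outer hair cell labeling in all three turns. Inner hair cell brightness will not count toward it.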